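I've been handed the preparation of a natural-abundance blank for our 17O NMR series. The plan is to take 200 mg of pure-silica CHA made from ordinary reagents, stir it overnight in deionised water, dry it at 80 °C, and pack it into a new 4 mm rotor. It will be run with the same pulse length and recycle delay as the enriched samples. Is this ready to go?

An isotope reference is about to sit in a liquid that shares its oxygen, which makes me pause. Atoms can pass between two such pools without any obvious structural change. Silica zeolites do this in water despite being hydrophobic, and an enriched CHA would come out depleted.

But a net change needs a difference in isotope fraction. The framework moves by f(xw − x0), where f is the exchanged fraction and the bracket is the water's 17O fraction minus the solid's. Both of mine are at natural abundance, about 0.04%, so the bracket is effectively zero whatever f may be. The blank will come out as unenriched as it went in. I'll wash, dry and pack it as written.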